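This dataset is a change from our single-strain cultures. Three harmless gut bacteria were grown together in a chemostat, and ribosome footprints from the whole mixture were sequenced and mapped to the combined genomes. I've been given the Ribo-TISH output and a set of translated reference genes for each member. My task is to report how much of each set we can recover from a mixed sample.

Mixed or not, these are bacterial footprints, so I expect Ribo-TISH to give me mostly stubs buried inside genes. An in-frame stub keeps the gene's stop codon, which rules out stop identity as my test of recovery.

For each member, I'll count reference genes with `bedtools intersect -u -s -f 0.7 -r`, passing genes as `-a` and predictions as `-b`. That requires 70% mutual coverage. Then I'll rerun at 0.01 and 0.9. If most matches survive only the loosest setting, I should investigate truncation before blaming the mixed culture.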